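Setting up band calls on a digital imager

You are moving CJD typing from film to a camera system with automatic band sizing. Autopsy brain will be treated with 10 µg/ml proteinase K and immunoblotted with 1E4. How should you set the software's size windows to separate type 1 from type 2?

**Problem:** No window can rescue this digest. After 5–10 µg/ml proteinase K, 1E4 can show both type 1 and protease-sensitive PrP^Sc at about 19 kDa, imitating type 2. Leave these images untyped.

**Fix:** Use more than 25 µg/ml, such as 50 µg/ml for one hour at 37 °C, and add a 3F4 blot. Verify that type 1 and type 2 controls give 21 and 19 kDa and that non-CJD brain is blank. Route empty sample lanes to further testing, since prion disease remains possible. Center the windows on the controls and call the dominant unglycosylated band.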